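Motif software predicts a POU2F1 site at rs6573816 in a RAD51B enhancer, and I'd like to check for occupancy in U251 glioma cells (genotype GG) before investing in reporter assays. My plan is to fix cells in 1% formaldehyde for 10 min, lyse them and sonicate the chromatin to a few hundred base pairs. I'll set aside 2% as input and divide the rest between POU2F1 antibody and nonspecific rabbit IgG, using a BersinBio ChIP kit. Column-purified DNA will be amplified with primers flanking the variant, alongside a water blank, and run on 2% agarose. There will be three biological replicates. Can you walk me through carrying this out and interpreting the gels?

I'm looking for a yes-or-no indication of occupancy, so my first question is whether a gel can separate enrichment from background. IgG always carries down some DNA, and enough cycles will make both lanes bright. That would hide a real difference only near plateau, which I can avoid by trying roughly 28, 31 and 34 cycles on diluted input and choosing conditions where band intensity still tracks template.

I also wonder whether an open enhancer might come down nonspecifically. That could explain a marginal difference, but is unlikely to give a strong, repeatable one with a ChIP-validated antibody. Testing the same eluates at a motif-free region several kilobases away and at a known POU2F1 target, such as a histone H2B promoter, would help me judge it.

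At the bench, I'd fix several million cells per immunoprecipitation for the planned 10 minutes, quench with 125 mM glycine, wash cold and lyse with protease inhibitors. After sonication, I'd reverse the crosslinks in an aliquot and check for fragments of about 200–500 bp. I'd save the 2% input, split the remainder equally, and incubate overnight at 4 °C with equal masses of antibody and IgG, typically 2–5 µg. Then I'd capture, wash and elute following the kit, reverse crosslinks in all samples including input, digest RNA and protein, and purify into equal volumes. I'd amplify a 100–200 bp product and image without saturation.

I'd go ahead with this plan. A correctly sized input band, a clean water lane and a POU2F1 band clearly stronger than IgG across the three replicates would support occupancy and justify reporter assays. Equally bright lanes call for fewer cycles, missing input means a technical failure, and no enrichment despite a working positive locus means no detectable occupancy. A positive result places POU2F1 within a few hundred base pairs of the variant on the G allele, leaving motif dependence and allelic differences for the follow-up experiments.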